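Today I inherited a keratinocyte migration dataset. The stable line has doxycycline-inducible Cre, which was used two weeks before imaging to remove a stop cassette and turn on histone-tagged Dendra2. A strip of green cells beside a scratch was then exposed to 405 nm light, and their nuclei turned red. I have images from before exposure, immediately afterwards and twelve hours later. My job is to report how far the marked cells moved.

These red nuclei arise because violet light permanently alters the Dendra2 chromophore, and the histone tag keeps the converted protein on chromatin.

Would I ever distrust that colour change? I would if it came from PhoCl and stood in for Cre release. Cre held between two PhoCl-ERT2 anchors can photoconvert without recombining, and then I would want full-length Cre followed by a single PhoCl and tandem ERT2 domains. Here, though, Cre finished its work two weeks before the laser came on. The converted protein is itself the label, so I can read red as marking the exposed cells.

I'll go ahead with ordinary displacement analysis. I'll register the images, set a red threshold from the pre-exposure frames and segment the nuclei. For each scratch, I'll subtract their mean starting position from their mean position at twelve hours, measured perpendicular to the wound edge. Division dilutes the label, so I'll check that dimmer daughters remain detectable. Then I'll report the mean displacement and its spread across independent cultures.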